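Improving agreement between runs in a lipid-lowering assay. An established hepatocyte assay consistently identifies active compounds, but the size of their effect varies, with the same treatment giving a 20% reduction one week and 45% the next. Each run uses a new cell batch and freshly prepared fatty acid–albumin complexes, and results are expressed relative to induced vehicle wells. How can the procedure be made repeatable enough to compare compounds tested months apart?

Put a reference compound on every plate and express results relative to its effect. Normalising only to induced vehicle leaves the percentage dependent on induction strength: removing half the induced lipid reads as 20% at 1.7-fold induction but 45% at tenfold.

Include four to six wells each of albumin alone, induced vehicle and a maximally effective reference, such as combined DGAT1 and DGAT2 inhibitors. Correct for cell number, subtract the albumin baseline, and scale to the reference. If old runs included uninduced wells, reanalyse them first to see how much variation disappears.

Next, standardise the complexes, since the fatty acid to albumin ratio determines how much fat is available. Make one large batch from one albumin lot, measure its fatty acid content after filtration, and store single-use aliquots at −80°C. Reserve one cryopreserved cell lot too, and fix seeding density and timing. Testing two cell batches against two complex preparations in one run will show which matters more.

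Compare compounds using eight-point concentration curves from three independent runs, reporting both potency and maximum effect. Set acceptance limits beforehand, such as a reference IC50 within threefold of its historical value, and overlap old and new lots whenever you change. If you must use fresh cells, carry two or three benchmark compounds throughout and retest close competitors side by side.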